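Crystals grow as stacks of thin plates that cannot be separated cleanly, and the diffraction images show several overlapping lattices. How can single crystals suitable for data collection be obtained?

Microseeding into less supersaturated drops is the best first move, because stacks usually form when growth is fast and new layers nucleate on existing plates. Crush a stack in 50 µL of reservoir, make tenfold dilutions down to 1 in 100,000, and seed drops at about 70 to 90% of the original precipitant concentration. Try halving the protein too, and repeat with the best crystals.

If they still stack, run an additive screen with seeds to change how the faces grow. Good starting points are 2 to 5% glycerol, ethylene glycol, MPD or dioxane, or 0.1% octyl glucoside. Vary pH in steps of 0.2 and try another temperature. A fresh gel filtration or ion exchange step helps if the protein is heterogeneous.

If the habit never changes, it probably reflects the packing. Seed into your original sparse matrix screens to find another form, then consider adding a ligand or removing tags and flexible ends.

Meanwhile, the existing crystals may be enough. Break off a protruding edge, mount it on a mesh, and raster with a 5 to 20 µm beam to find a single lattice, checking again 90 degrees away. DIALS can index multiple lattices, and partial datasets can be merged. Shoot one thin piece at room temperature as well, since cleaner spots would mean that cooling is adding to the splitting.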